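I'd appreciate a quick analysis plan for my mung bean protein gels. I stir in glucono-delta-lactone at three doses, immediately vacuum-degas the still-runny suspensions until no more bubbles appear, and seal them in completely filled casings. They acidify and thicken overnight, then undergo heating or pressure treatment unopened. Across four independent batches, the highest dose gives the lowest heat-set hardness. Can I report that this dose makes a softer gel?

Yes, provided the difference exceeds your batch uncertainty. Hardness can mislead when acid gels a suspension before its air is removed, because heating turns the retained bubbles into voids while pressure shrinks them. You removed the air while the suspensions were runny, and they thickened only after sealing, so that cause is absent.

Proceed with an ordinary analysis of variance, including dose, setting process and their interaction, with batch as a block. Report the differences between heat-set doses with confidence intervals and final pH, and describe the softening as an effect of acidification.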